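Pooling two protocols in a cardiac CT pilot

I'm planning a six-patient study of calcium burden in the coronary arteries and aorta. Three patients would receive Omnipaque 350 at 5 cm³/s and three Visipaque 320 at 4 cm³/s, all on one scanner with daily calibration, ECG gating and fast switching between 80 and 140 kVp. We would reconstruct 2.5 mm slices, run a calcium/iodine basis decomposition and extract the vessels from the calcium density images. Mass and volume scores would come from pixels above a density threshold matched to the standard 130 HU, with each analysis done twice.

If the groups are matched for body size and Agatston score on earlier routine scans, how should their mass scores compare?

Basis decomposition uses the different energy dependence of calcium and iodine attenuation to assign iodine to its own image. Could enhanced blood still cross the calcium threshold? That would take substantial misassignment, and to separate your groups, it would have to differ between protocols. Both agents attenuate through iodine, so the different delivery rates, 1.75 and 1.28 g/s, mainly change the iodine image. Blood keeps a similar baseline in the calcium image, below a properly matched threshold, and both groups share the scanner, slices and processing.

The mass scores should therefore be comparable, and pooling is reasonable. With three patients per group, expect differences from individual variation and rescanning to outweigh any protocol effect.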